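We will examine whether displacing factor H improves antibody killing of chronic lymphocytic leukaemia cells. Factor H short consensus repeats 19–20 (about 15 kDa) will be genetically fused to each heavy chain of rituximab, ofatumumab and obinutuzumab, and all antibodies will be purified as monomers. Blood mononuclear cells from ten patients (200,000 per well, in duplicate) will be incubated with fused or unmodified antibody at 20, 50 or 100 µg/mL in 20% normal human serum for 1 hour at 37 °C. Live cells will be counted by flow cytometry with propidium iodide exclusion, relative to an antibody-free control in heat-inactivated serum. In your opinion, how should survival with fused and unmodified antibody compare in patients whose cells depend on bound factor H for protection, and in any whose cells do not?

A leukaemic cell entering this mixture is coated with antibody within minutes, since all three doses should approach saturation of CD20. Clustered Fc regions recruit C1q, and C3b begins to accumulate. Serum factor H then binds that C3b and nearby sialic acid through repeats 19–20, while its other end shuts down amplification. The fused fragment recognises the same sites but has no regulatory activity. Tethered at the membrane, it is locally concentrated and should compete well with the factor H in 20% serum. Pores form within minutes to tens of minutes, so an hour captures most lysis, and killed cells cannot re-enter the live count during handling.

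One concern is that adding roughly 30 kDa per antibody might increase lysis by itself. However, C1q responds to the arrangement of Fc regions rather than to antibody mass. Extra domains are more likely to be neutral or slightly obstructive, and monomer purification removes the aggregates that could activate complement. At equal mass, the fusion also supplies about one sixth fewer molecules, which matters little near saturation. Size alone is therefore unlikely to mimic the intended effect.

Another concern is the available range. Ofatumumab may already kill nearly all cells from some patients, while obinutuzumab, or any antibody on cells with very little CD20, may deposit too little C3b for displacement to help much. This could conceal a benefit in individual combinations, but should not reverse the overall pattern.

Survival should therefore be lower with fused than with unmodified antibody in patients whose cells depend on factor H, most visibly where the parent antibody gives partial killing. Where cells do not depend on it, for example because CD55 and CD59 provide sufficient protection, survival should be about the same with both forms.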